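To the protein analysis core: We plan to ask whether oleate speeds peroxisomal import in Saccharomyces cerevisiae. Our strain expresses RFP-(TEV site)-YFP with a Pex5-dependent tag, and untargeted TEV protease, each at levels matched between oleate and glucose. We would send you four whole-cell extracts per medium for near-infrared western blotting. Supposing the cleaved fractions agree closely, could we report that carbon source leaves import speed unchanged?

Thank you for writing ahead. An extract pools material from both sides of a membrane, and your inference needs all the cutting to have happened on one side. When transport accommodates bound partners, the cutting enzyme may travel along and keep working. Even promptly transported molecules then add to the cleaved band.

Peroxisomes import folded proteins together with their partners, and TEV protease probably gets in on your reporter. Faster import in oleate might merely move the cleavage indoors. You could report equal cleavage, but import speed would remain unresolved, since even a difference of around tenfold in import before cleavage can go unseen. More replicates would not help.

We suggest booking the confocal instead. RFP separated from its tag before import is stranded in the cytosol, so its distribution preserves the order of events. Run a protease series spanning about a hundredfold, plus none, and choose a level, matched between media, that leaves both diffuse and punctate red signal. Mask peroxisomes with YFP and measure B, the background-corrected ratio of peroxisomal to cytosolic mean RFP brightness. The fraction imported before cleavage is approximately f = Bv/(Bv + 1 − v), where v is the peroxisomal share of cell volume. Oleate makes peroxisomes proliferate, so estimate v separately for each medium and base your comparison on f.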